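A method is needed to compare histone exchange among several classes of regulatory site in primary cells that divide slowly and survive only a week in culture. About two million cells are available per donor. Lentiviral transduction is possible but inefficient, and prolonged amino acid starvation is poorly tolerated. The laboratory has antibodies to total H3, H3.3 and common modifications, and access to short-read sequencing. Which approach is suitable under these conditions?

I would use native ChIP-seq for endogenous H3.3, normalized to total H3, and check it by metabolic labeling. The ChIP needs neither transduction nor starvation and fits your cell numbers. Report it as enrichment, since H3.3 reflects variant choice as well as exchange and can misrank classes of site. At dCTCF-bound H3K27me3 boundaries in cultured fly cells, H3.3 can peak where turnover is locally lower, though this may not apply to your cells.

Digest the cells with MNase to mostly mononucleosomes, keep 5% as input, and split the same chromatin between the antibodies, allowing about 500,000 cells each. Use the remainder for H3K27ac and H3K4me3 to classify sites. Aim for at least four donors and 40 to 50 million read pairs for H3.3 and H3. Check that the antibody discriminates H3.3 from H3.1 and H3.2, which differ by only a few residues.

Compare ratios aggregated over each class, with donor as the replicate. Harvest early and on the same culture day, and match donor ages where possible, because H3.3 accumulates in slowly dividing cells and can compress differences. Stratify by transcription too, since it drives deposition.

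Before ranking classes by exchange, pilot CATCH-IT, which labels new histones with azidohomoalanine. About 30 minutes of methionine depletion and a pulse of one to a few hours may be tolerated, but two million cells is marginal, so pool donors and validate selected sites from each class by qPCR. Inducible tagged histones are a poor fit, as selection would consume most of your week.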